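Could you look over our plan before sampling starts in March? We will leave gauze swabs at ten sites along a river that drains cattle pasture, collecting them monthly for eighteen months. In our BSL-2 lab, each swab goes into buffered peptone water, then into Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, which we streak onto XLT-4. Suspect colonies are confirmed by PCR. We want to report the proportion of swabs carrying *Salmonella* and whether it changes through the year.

Make one essential change: streak the pre-enrichment itself onto XLT-4. RV and TT can both fail while it still holds culturable *Salmonella*, possibly because water-stressed cells cannot tolerate them. You could lose a tenth or more of your positives, and months of poor broth recovery would resemble seasonal absence.

1. Shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. Transfer 1 mL into 10 mL TT and 0.1 mL into 10 mL RV. Incubate for 20–24 hours. This version uses 37°C for both, although standard methods hold RV near 42°C.
3. On transfer day, streak the pre-enrichment directly onto XLT-4. If you cannot, refrigerate it and plate it when both broths fail, accepting possible storage losses.
4. If you have modified semisolid RV (MSRV), inoculate it with 0.1 mL pre-enrichment and incubate at 37°C for 20–24 hours.
5. Streak each broth and any spreading MSRV growth onto separate XLT-4 plates. Incubate all XLT-4 at 37°C, reading at 24 and 48 hours.
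6. Purify up to three suspect colonies and confirm them by PCR.
7. Call a swab positive if any route gives a confirmed isolate. Write "not detected" only when every route, including the direct plate, is negative.

Use the same routes from March onward, since adding one later would confound your trend. Record each separately. Every month, divide the positives missed by both broths by all positives, and compare your seasonal curve with and without them. A healthy control strain cannot reveal these losses.

The evidence for this is narrow, and the stress explanation is untested. Your gain may differ with RV at 42°C or with plain pre-enrichment at 37°C, where competitors could overgrow direct plates. Your monthly fraction will show what it is. Keep both broths, because direct plating has not been shown to replace them.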